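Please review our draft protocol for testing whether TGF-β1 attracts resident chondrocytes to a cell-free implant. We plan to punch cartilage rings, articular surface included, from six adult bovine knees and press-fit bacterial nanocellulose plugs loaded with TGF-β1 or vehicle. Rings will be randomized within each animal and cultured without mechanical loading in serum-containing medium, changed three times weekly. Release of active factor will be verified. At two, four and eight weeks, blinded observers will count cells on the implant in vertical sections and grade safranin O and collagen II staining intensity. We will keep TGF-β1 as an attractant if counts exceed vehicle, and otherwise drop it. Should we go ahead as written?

Your design handles several concerns well. Randomizing within animals balances donor differences, punching and press-fitting injure both groups alike, and verifying active release guards against an inert implant. The lack of loading limits extrapolation to a joint but does not bias the comparison. Nanocellulose is generally too dense for much cell entry, but you are counting cells on the implant, so surface colonization will register.

The difficulty is that released TGF-β1 also reaches the ring that supplies those cells. Adult chondrocytes are confined by dense matrix, and their outgrowth in culture is helped by damage and matrix loss at cut surfaces. Over weeks in serum, your vehicle rings may loosen and shed cells onto any adjacent surface. TGF-β1 can promote matrix synthesis and restrain its breakdown, so treated rings may release fewer cells even if those that escape move toward the plug. Laboratories report mixed results on this effect, but if it occurs in your rings, your rule would discard a real attractant. Safranin O and collagen II grades might hint at this, but could not tell you how freed cells respond.

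A higher count is ambiguous too. TGF-β1 can alter proliferation, adhesion and survival, and just one extra division in eight weeks would double the count without recruiting any more cells. Your three time points will not separate these effects, since all of them can operate before the first harvest.

As written, you run a substantial risk of keeping or dropping the factor for the wrong reason, so I would revise the protocol first. Add an arm with vehicle plugs and TGF-β1 in the medium, approximating the exposure from your release measurements, to show what the factor does without a source in the implant. Then base the attractant decision on a short checkerboard migration assay with chondrocytes from the same knees, comparing gradients with equal concentrations on both sides. The ring counts can then answer whether loading the plug improves colonization.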